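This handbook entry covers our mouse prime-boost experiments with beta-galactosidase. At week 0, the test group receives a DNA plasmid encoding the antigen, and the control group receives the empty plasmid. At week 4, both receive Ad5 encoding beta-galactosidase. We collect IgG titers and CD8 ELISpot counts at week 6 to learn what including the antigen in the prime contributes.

1. Check what the controls received first. Empty Ad5 usually weakens responses to a later Ad5 vaccine, inflating the prime's apparent value and calling for a buffer-first comparator. That effect differs across labs, so measure it whenever Ad5 is repeated.
2. Keep the empty-plasmid control here. Plasmid contains no adenovirus particles, so both groups first meet Ad5 at week 4.
3. Subtract the control's mean log titer from the test group's, with a confidence interval, because only the priming antigen differs.
4. Compare CD8 counts separately, since they need not track antibodies.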